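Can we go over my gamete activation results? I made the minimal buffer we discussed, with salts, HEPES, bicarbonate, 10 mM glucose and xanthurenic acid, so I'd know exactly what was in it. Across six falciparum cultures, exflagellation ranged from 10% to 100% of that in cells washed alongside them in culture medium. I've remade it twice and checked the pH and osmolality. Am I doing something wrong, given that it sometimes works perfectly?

Probably not. With two remakes and the pH and osmolality checked, my best bet is the lack of serum. I'd consider these causes, in order.

1. Without serum, falciparum exflagellation can be erratic even with plenty of glucose, and your good runs may simply have carried over more medium. Add 0.1% human serum (10 µL per 10 mL) to both the wash and activation buffers. This keeps the recipe nearly defined and adds only about 5 µM glucose. The helpful component is unknown, so check that this is enough with your serum pool. You could also try 0.5% fatty-acid-free BSA or AlbuMAX, which reduce losses on plastic but may not replace serum.
2. The cells may miss a nutrient in RPMI, with their reserves varying by age and condition. If protein-free RPMI rescues them, add back 2 mM glutamine, an amino acid mix and vitamins separately.
3. They may be activating during the wash. If your wash contains xanthurenic acid, slight cooling can start the clock early, so you count after the peak. Wash without it at 37°C and pH 7.3 to 7.4, using warm tubes, and keep the buffer capped because losing CO2 raises the pH.

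To separate these, split one culture into your current buffer, buffer plus 0.1% serum, buffer plus BSA or AlbuMAX, protein-free RPMI and complete medium. Wash each twice, leaving the same small residual volume, and add xanthurenic acid only at activation. Include a sixth tube handled exactly as before, which tests for early activation against the first.

Stagger the tubes and count at 10, 15 and 20 minutes, so that a delay doesn't look like a failure. Express centres per red cell to allow for losses, and repeat on three cultures, since a tolerant one will look fine in everything.

If neither more serum nor another supplement gives consistent results, keep the cells in complete medium until the last moment and exchange into buffer just before activation. Keep the paired medium control either way, because it is what shows that this is more than ordinary variation in gametocyte quality.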